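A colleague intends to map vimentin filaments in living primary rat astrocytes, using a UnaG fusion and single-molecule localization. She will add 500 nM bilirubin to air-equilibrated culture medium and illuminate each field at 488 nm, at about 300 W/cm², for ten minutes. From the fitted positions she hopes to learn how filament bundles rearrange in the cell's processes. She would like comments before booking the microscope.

The bilirubin is right, but the medium should also contain glucose oxidase and catalase. Leaving it aerated seems to favor both blinking and the cells. However, UnaG switches off mainly when its bound bilirubin is photo-oxidized, so oxygen cuts each burst short. Recovery comes from binding a fresh molecule, and blinking carries on under scavenging. Glucose oxidase slows switching off about fivefold in isolated UnaG and makes single molecules brighter in fixed cells. How large these gains are in living cells remains open.

Her light dose is also substantial. Prolonged exposure at that intensity halts unprotected Cos7 cells, while those given both enzymes and bilirubin survive beyond three hours after up to 15 minutes. That protection cannot be assumed for astrocytes.

She should revise the plan as follows.

1. Prepare phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose.
2. Include 560 µg/mL glucose oxidase and 400 µg/mL catalase. Her 500 nM bilirubin lies within the working range of 300–1000 nM.
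3. Keep the planned illumination, with no ultraviolet activation.
4. Inspect raw frames for overlapping spots. If they are crowded, try reducing bilirubin first, at some cost in speed. She should neither admit air nor omit bilirubin, since without added bilirubin acquisition is so slow that moving structures blur.
5. Allow for recovery slowing over repeated cycles, so that later maps are not misread as a loss of filaments.
6. After a full ten-minute exposure, follow movement, shape and viability. Do the same for unilluminated astrocytes in the new medium and in their usual medium. This separates the effect of the light from that of the medium, though survival alone won't prove normal physiology.

She should adopt the scavenging medium unless the astrocytes fare poorly in it or the rearrangement she studies requires oxygen.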